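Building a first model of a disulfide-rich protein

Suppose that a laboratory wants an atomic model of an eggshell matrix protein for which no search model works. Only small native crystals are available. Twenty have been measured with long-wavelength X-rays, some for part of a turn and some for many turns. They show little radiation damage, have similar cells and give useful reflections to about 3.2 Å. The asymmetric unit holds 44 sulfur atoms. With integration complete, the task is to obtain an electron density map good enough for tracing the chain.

The map depends on finding the sulfurs, and finding them can depend on the merging program. Friedel mates differ by only about 1%. Repetition reduces random noise but need not remove systematic scaling error, so a conventional AIMLESS merge may look like noise even when the measurements contain a solvable signal. Complete the following procedure before rejecting crystals or measuring new ones.

1. Index all data sets consistently and supply them, unmerged, to phenix.scale_and_merge with Friedel mates separate. This essential step scales locally in reciprocal space and weights each set to preserve anomalous differences.

2. Reduce minimum_datafile_fraction from 0.30 to about 0.05, or below the ratio of the smallest to the largest observation count. The default excludes short sweeps.

3. Keep sets whose own anomalous correlation is zero or slightly negative, as most may be.

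4. Group the cells with BLEND, but merge each group in Phenix, since BLEND's synthesis mode calls AIMLESS. Compare the groups with the complete merge using phenix.anomalous_signal and SHELXC. Prefer a subset only if it is clearly better, and exclude truly non-isomorphous crystals.

5. Aim for a half-set anomalous correlation of about 0.6 or higher, d″/σ (mean |ΔF|/σ(ΔF)) of about 1.3 near 3.4 Å, multiplicity of a few hundred with mates separate, and overall I/σ well over 100. Multiplicity and I/σ near 60 or 70 sound generous but can be inadequate. If the signal is still weak, add long, low-dose sweeps from good crystals.

6. Pass the merged intensities to SHELXC. Cut where d″/σ drops to 1.3–1.4, even close to the diffraction limit, and run up to 10,000 SHELXD trials.

7. Plot CCall against CCweak and look for a detached high-scoring group. Confirm it by density modification, then trace the chain.

These targets are guides drawn from one protein. XSCALE has not been compared, and the contributions of scaling and weighting have not been separated, so test alternative merges on your own data.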